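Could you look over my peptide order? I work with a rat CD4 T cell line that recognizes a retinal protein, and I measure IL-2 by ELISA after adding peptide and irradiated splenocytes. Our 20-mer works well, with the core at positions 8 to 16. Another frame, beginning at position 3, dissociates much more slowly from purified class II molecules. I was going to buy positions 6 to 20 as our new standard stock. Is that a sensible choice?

Buy positions 4 to 20, all native. That already removes the other frame's first anchor, and slow dissociation alone does not prove competition. Cutting to position 6 discards two residues that may support your own register, potentially costing severalfold in potency. Glycine padding would recover only part of that.

Evidence across epitopes is thin, so titrate the parent beside versions starting at 4, 5 and 6, plus a control with glycines at 4 and 5. Match their C-termini and end chemistry. Go shorter only if both EC50 and maximal IL-2 repeatedly match the parent.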